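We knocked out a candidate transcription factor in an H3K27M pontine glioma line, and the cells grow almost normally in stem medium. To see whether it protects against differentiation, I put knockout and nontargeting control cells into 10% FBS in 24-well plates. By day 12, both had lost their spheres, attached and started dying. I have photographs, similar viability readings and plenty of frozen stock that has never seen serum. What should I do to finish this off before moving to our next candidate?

Scoring a serum challenge within two weeks is customary, but it catches both genotypes while they are flattening. Controls may regrow floating spheres only after two to three weeks of increased death, while knockouts may never do so. Keep your candidate until you have looked at weeks four to five.

Resistant cells are rare, so small wells may hold too few. Thaw your stock and seed one million dissociated cells per uncoated T25 in DMEM/F-12 with 10% FBS, without B27 or growth factors. Maintain stem-medium flasks alongside to check fitness. Feeding is not optimized, but try replacing half the medium twice weekly, returning floating cells and never passaging.

Photograph weekly, and let a control pilot fix the counting day. Count floating spheres in ten random fields per flask in three independent experiments, multiplying the mean by flask area divided by field area.

At week 10, collect spheres and attached cells separately for RNA and protein, because attached controls can silence the factor and mimic knockouts. If controls remain sphereless for a few months, this readout cannot judge your gene.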